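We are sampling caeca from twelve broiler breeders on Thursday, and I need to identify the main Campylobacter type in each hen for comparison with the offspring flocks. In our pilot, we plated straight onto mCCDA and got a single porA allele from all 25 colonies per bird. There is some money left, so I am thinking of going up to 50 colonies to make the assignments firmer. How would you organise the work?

Spend the money on deep porA amplicon sequencing. Colony picking can consistently favour a minority type, so fifty matches could still name the wrong winner.

Mix each caecal sample, freeze half and plate the rest. Save the isolates you need, then scrape up everything, spreading growth included. Sequence amplicons from that harvest and from the bead-beaten frozen half. Rank types by their direct reads, treating close rankings cautiously because PCR can skew them. The harvest reveals culturable types your picks missed. Describe the pilot alleles as detected, without claiming that they dominated.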